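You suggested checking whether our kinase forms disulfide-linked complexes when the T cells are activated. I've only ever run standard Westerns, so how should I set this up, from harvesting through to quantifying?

Run your usual Western, but block thiols at harvest and compare non-reduced with reduced samples.

1. Collect resting and activated cells (try 2, 5, 15 and 30 minutes), plus an oxidised control (0.5 mM diamide, five minutes).
2. Wash and lyse cold with fresh 20 mM N-ethylmaleimide to prevent artefactual disulfides.
3. Split into reductant-free sample buffer, add 100 mM DTT to half, and heat at 70 °C for ten minutes.
4. Run the sets well apart on a gradient gel, since DTT diffuses.
5. Soak the gel in 50 mM DTT for 15 minutes before wet transfer to help even out detection.
6. Divide upper-band signal by whole-lane kinase signal, using unsaturated images. If that total falls well below the reduced lane's, oxidised monomer may be escaping detection, inflating the fraction. In that case, quantify on a diagonal gel (excise an unblotted lane, reduce it and rerun it sideways).

Look for upper bands that increase with activation and collapse with DTT.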